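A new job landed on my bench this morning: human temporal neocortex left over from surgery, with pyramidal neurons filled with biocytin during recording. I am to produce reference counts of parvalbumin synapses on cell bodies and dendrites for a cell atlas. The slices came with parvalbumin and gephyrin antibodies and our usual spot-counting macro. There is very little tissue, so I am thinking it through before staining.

What would that macro leave out? In mice, gephyrin fails to show at perhaps 20–30% of somatic parvalbumin synapses, compared with around 10% along dendrites. Anything similar here would build a somatic deficit into the atlas. Those values are provisional and may not transfer to humans, so I can't use them as corrections.

Better to anchor identification on synapsin plus a GABA-A receptor subunit. I'll pilot α1, with γ2 in reserve should composition vary. A parvalbumin terminal qualifies if it meets the fill, carries synapsin and apposes receptor on that membrane, initially within 0.15 µm between borders in 3D. Gephyrin gets a descriptive column only. I'll try several cutoffs above background.

The scarce tissue makes one decision urgent: I must reserve a piece for correlative electron microscopy now. Synapses recognized there will tell me my recovery on cell bodies and, separately, on dendrites. Each atlas value will be the qualifying count, less matches obtained with a shifted receptor channel, divided by that compartment's recovery. Every cell's unfiltered and qualifying contacts will go alongside.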